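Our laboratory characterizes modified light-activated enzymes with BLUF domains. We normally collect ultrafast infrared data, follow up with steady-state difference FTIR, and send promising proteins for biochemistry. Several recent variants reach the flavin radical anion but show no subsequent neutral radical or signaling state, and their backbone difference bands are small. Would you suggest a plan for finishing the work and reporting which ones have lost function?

Send every variant for biochemistry, including the apparently stalled ones. Your present screen could discard an enzyme with nearly the parent's catalytic efficiency.

Under sustained light, occupancy is approximately ΦσI/(ΦσI + 1/τ), where ΦσI is quantum yield times cross-section times photon flux, and τ is the lit-state lifetime. Slow recovery can thus compensate for a yield below your ultrafast detection limit. Small backbone bands offer no independent proof, as they reflect only the change from darkness, when some protein may already be switched on.

Begin with visible spectra before and during prolonged illumination, noting any red shift, however incomplete. Next comes the deciding measurement, which is product formation under continuous light, with wild type alongside. Repeat it in darkness and compare absolute rates to look for pre-activation. Fit substrate series to v = kcat[E][S]/(KM + [S]) and tabulate kcat, KM and kcat/KM. If your assay is coupled, cross-check it by quenching illuminated reactions and adding the detection reagents afterward.

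Precedent for surviving activity is sparse, so let each protein's rates determine what you report.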